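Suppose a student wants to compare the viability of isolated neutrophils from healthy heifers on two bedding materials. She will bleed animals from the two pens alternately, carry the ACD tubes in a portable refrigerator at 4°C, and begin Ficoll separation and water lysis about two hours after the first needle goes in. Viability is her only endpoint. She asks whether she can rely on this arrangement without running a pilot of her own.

The common habit is to chill the morning's blood and deal with it that evening, and the trouble is that neutrophils don't keep that long. Expect viability after isolation to be around 80% by six hours, and a third or more of the cells to stain as apoptotic by twelve. You could easily attribute that damage to the animals.

Our student has avoided this. Blood from healthy heifers, held at 4°C in ACD or EDTA, gives viability near 90% for three hours. Her animals, temperature, isolation and endpoint all fit, and she is counting from the first bleed with an hour to spare. So yes, she can rely on it, and should expect to lose only a few percentage points.

She should keep the temperature steady, keep the tubes off ice and write down each delay, making sure the two pens stay balanced. Paired tubes, one processed immediately and one held, would become necessary if she wanted to stretch past three hours. For the day she has planned, she should go ahead without a pilot.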